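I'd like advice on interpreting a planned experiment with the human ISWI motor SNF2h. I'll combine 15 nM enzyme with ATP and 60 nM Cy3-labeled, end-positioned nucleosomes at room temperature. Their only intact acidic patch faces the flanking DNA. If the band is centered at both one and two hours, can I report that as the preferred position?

You would be inferring completion from two neighboring observations of an impaired system. Gradual change can be invisible over so short an interval. In thick, cool spinal slices, for instance, a channel blocker can seem ineffective after a customary exposure yet work by ninety minutes, probably partly because it soaks in slowly.

Here the overlooked change would be travel toward the far end, leaving you to claim normal centering wrongly. When fly ACF is outnumbered by such nucleosomes, the center is a long-lived intermediate, vacated overnight or over days. I suspect a delay with SNF2h too, though its timing needs testing.

Add 4-, 17-, 48- and 90-hour samples, a full-duration no-ATP control, and a parallel reaction with excess enzyme, say 150 nM. Report a preferred position only if the late samples and that reaction converge; otherwise, report just the direction.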